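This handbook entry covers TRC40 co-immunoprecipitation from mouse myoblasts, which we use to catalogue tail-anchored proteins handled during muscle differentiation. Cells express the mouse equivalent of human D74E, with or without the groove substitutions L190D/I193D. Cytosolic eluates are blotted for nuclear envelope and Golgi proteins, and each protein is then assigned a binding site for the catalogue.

Usually, anything surviving the aspartate substitutions is called groove-independent, but the altered groove may simply prefer different anchors.

1. Flag central transmembrane histidines, because human golgins carrying one remain bound or become enriched.
2. Disregard backup pathways when predicting, because ordinary clients are lost even when they have them.
3. Include the equivalent of D74E/L190K/I193K to reverse the charge, and compare client-to-bait ratios with D74E.
4. Read loss only with lysines as probable charge-sensitive groove binding. Retention with both suggests another mode.
5. Mutate flagged histidines, because their role is unproven and the pattern may differ in mouse.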